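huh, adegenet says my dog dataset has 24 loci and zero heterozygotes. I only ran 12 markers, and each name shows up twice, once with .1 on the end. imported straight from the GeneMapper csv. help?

Your two allele columns per marker are being read as separate loci, so each holds one allele and nothing looks heterozygous. R added the .1 to make the duplicate names unique.

Join each pair before converting. Assuming your data frame is d, with IDs first and then 24 allele columns in adjacent pairs:

```r
a <- d[, seq(2, 24, 2)]
b <- d[, seq(3, 25, 2)]
g <- mapply(function(x, y)
  ifelse(is.na(x), NA, paste(x, ifelse(is.na(y), x, y), sep = "/")), a, b)
dogs <- df2genind(g, sep = "/", ploidy = 2, ind.names = d[[1]])
```

Read the csv with `na.strings = c("", "NA", "0")` first. The code treats a blank second allele as a homozygote, which is how GeneMapper often exports them. `nLoc(dogs)` should now give 12.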